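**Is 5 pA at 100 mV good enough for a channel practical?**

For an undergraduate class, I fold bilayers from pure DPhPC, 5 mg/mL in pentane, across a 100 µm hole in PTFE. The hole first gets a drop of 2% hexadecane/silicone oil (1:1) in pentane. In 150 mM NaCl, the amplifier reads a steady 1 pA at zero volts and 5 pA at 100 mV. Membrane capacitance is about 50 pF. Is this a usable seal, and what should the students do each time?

Your seal is usable, and the recipe can stay. That oil mixture is a concern when DPhPC is blended with polybutadiene-b-poly(ethylene oxide). On limited, qualitative evidence, those hybrids leak with silicone oil and should get hexadecane alone. Your membranes contain only DPhPC, which works with either pretreatment, so the ordinary seal check is all you need.

Have the students follow these steps.

1. Mount a clean, dry film, apply your usual drop to the hole, and give the pentane about two minutes to evaporate.
2. Put buffer in both compartments, connect the electrodes, and spread the lipid solution on the surfaces. Let its solvent evaporate too.
3. Draw the buffer below the hole and bring it slowly back above it. Once a membrane forms, leave it for five to ten minutes.
4. Measure capacitance, allowing for the chamber's own contribution. A bilayer on a hole this size should give some tens of picofarads, as yours does. A much smaller value suggests a thick plug of oil, which insulates well but cannot host channels.
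5. Record the mean current at zero and at 100 mV, waiting for the charging spike to decay after the step.
6. Work out G = [I(V) − I(0)]/V. Subtracting the zero reading removes the offset, and picoamperes divided by millivolts give nanosiemens. For your numbers, (5 − 1)/100 = 0.04 nS, equivalent to 25 GΩ.
7. Accept a stable membrane below about 0.1 nS, treating that figure as a working guideline. If one fails, fold it again. If failures persist, inspect the film for damage and check that it is sealed properly into the chamber.
8. Add the channel protein and measure each insertion step relative to the baseline just recorded.

The membrane you describe passes on both capacitance and leakage, so it is ready for the last step.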